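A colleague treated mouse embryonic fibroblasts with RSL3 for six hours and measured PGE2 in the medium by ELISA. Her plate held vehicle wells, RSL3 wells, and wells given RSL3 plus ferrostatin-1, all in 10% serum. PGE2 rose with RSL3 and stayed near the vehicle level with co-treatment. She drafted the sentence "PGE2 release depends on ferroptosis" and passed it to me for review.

The sentence is premature. Ferrostatin-1 can lower prostaglandin output in healthy cells, so her co-treated wells could still be well above their proper baseline. She should repeat the plate, adding ferrostatin-1 alone and medium without cells. She should then divide RSL3 by vehicle, and co-treatment by ferrostatin-1 alone. Dependence is supported if the second ratio is near one and clearly below the first, while similar ratios leave it unresolved. The word "release" also requires RSL3 wells to exceed both vehicle and cell-free medium, because dying cells stop consuming the oxylipins already present.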